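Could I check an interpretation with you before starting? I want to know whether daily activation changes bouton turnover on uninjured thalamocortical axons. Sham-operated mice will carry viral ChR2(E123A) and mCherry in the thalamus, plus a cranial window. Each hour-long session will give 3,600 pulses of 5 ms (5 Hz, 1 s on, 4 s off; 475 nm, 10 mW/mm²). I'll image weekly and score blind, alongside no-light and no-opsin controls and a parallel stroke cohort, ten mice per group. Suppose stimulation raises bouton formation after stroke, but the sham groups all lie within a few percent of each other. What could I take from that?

ChR2(E123A) closes within milliseconds, so each flash gives a brief depolarisation, and at 5 Hz the axon has nearly 200 ms before the next. Could the response fade over an hour, leaving your shams barely stimulated? The channel does partly desensitise, but it settles at a working level, and the four-second rests allow some recovery of both channels and vesicle pools. You are asking for just one spike per second on average, which is modest for thalamic neurons. The light totals only 18 seconds per session, averaging 0.05 mW/mm², so damage is unlikely too. Besides, the same protocol raises bouton formation in your stroke cohort, and I see no reason why healthy axons would tire sooner than injured ones.

So I would take the result at face value. This daily activation has little or no effect on bouton turnover in uninjured thalamocortical axons, while stroke makes the surviving axons responsive to it. Report the stroke-by-stimulation interaction, along with a confidence interval for the sham difference to show how large an effect you can exclude.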